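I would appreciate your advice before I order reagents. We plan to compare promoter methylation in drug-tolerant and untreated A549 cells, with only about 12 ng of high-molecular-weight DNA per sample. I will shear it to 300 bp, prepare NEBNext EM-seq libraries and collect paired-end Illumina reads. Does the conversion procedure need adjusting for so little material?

No adjustment is needed. Standard denaturation costs yield when scarce DNA enters conversion as multi-kilobase fragments, which is when about 67% formamide at 80 °C pays off. Yours will be 300 bp by then, a size the ordinary conditions handle well.

Following oxidation and bead purification, combine 16 µL of DNA with 4 µL of formamide to make 20%. Heat for 10 minutes at 85 °C, cool immediately on ice and continue to APOBEC deamination. Process both groups alike, using the kit's recommended PCR cycles for your input.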